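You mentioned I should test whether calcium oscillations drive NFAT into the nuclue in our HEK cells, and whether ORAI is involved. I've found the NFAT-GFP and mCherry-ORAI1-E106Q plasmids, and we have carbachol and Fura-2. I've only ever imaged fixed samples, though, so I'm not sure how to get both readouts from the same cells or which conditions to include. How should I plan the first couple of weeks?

Image all three colors live, collecting Fura-2 (340/380 nm) every three seconds, GFP every minute and mCherry once. Check GFP bleed-through into Fura-2 using unloaded cells.

In week one, transfect NFAT-GFP on coated glass-bottom dishes. Next day, load 2 µM Fura-2 AM for 30 minutes, wash and rest for 20. At 37°C, record five minutes of baseline and 40 with carbachol, trying 1 to 30 µM to find oscillations. Use 1 µM thapsigargin as your positive control.

In week two, compare E106Q with mCherry alone using buffer, carbachol and thapsigargin, on three separate days. Add carbachol controls in calcium-free buffer and after 1 µM cyclosporin A, which blocks NFAT activation.

Choose cells with dim, initially cytoplasmic NFAT-GFP and measure nuclear/cytoplasmic GFP. E106Q may block import while some oscillations persist, suggesting that ORAI entry itself matters. Those oscillations may still need a trickle through ORAI, even if thapsigargin-evoked entry looks abolished. Check whether they stop when you block entry with 5 µM gadolinium in phosphate-free HEPES saline.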